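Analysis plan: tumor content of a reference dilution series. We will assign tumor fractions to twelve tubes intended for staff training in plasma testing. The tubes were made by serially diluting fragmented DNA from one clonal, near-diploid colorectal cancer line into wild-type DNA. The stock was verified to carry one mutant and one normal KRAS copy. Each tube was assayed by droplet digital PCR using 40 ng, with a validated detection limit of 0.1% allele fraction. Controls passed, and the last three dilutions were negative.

In patient plasma, a negative mutation test cannot cap tumor fraction, because the DNA being shed may lack the target or escape the assay. Genome-wide estimates are then worth examining against a locally measured floor. In these tubes, all tumor DNA comes from one verified clone, whose mutation the assay detects in the stronger dilutions. The locus therefore represents all the tumor material, and we will use the standard conversion.

For each positive tube, we will calculate Poisson-corrected mutant and wild-type concentrations, divide mutant by total, and double the result. We will report this tumor fraction with its 95% confidence interval and plot it against the intended dilution to reveal pipetting errors.

An input of 40 ng supplies about 12,000 copies of the locus, or twelve mutant copies at the detection limit, so the chance of sampling none at that level is negligible. The three negative tubes will be reported as containing less than about 0.2% tumor DNA. No genome sequencing is needed to support that bound.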